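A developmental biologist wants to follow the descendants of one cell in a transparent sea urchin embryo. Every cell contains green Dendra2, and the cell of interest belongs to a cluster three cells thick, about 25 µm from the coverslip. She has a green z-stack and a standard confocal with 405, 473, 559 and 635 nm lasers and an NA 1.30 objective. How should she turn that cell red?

Light crosses every layer, so 405 nm illumination, which converts Dendra2 unaided, reddens cells above and below focus. Primed conversion instead needs blue light to create a millisecond-lived intermediate and red light to convert it. Without saturation, the rate should roughly follow blue intensity times red intensity, favoring their shared focus. This probably explains why NA 1.30 confines conversion to about 4–8 µm axially without beam-separating optics. She should therefore scan inside the cell at maximum speed with simultaneous 473 nm (2–4 µW) and 635 nm (1–2 mW) light, measured at the sample, then check side views.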